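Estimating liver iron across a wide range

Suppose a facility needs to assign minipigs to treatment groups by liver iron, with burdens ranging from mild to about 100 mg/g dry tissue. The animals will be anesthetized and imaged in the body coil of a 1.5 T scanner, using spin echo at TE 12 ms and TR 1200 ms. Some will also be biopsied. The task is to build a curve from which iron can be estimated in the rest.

Choose the signal measure to suit the timing and iron range before fitting anything. For this protocol, that measure is the conventional liver/muscle ratio, which cancels the arbitrary scale shared by both tissues.

The choice can differ at shorter repetition times. In minipigs with iron up to 34 mg/g, imaged at TE 12 ms and TR 300–1000 ms, the ratio fits biopsy less well than liver signal alone, a result known for at least one 1.5 T installation. This facility's TR is 1200 ms. There the ratio fits slightly better, both up to 34 mg/g and from there to about 115 mg/g. The ordinary procedure therefore applies.

1. Acquire every scan at the planned timing. The short echo time is the main reason that heavily loaded livers remain measurable, so do not lengthen it.
2. Select one slice showing both liver and paraspinal muscle. Place a 10 × 10 mm region in a homogeneous part of each, excluding vessels and artifacts.
3. Calculate Q = mean liver signal / mean muscle signal for each scan.
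4. Pair each biopsy with its scan, making sure that the biopsied animals cover the range of interest. Express iron in mg/g dry tissue.
5. Fit ln(iron) = a + bQ by least squares.
6. Assess prediction error by removing all data from one animal, refitting, and predicting its iron. Repeat for every biopsied animal.
7. For the remaining animals, calculate iron = exp(a + bQ).

An individual estimate can still differ from biopsy by roughly 30%, so small differences between two animals should carry little weight in allocation. The facility should sort its pigs into broad iron bands using the ratio calibration, and balance the treatment groups across those bands.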